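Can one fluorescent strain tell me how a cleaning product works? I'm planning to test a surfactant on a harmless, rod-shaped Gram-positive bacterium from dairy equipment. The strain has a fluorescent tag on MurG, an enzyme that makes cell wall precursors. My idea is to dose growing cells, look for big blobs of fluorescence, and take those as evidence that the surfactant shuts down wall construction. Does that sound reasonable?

In *Bacillus subtilis*, large MurG blobs appear both when wall construction stops and when it carries on. The lipid II binders vancomycin and nisin cause them, and so does the depolarizing ionophore valinomycin, which probably sweeps MurG along as it clusters fluid membrane domains. Expect that overlap in your organism and check for it with those three drugs. For valinomycin, add 300 mM KCl to both treated and untreated cultures.

You need a second strain with tagged MreB, whose movement reports wall synthesis. Pick a surfactant dose that slows growth by 50–70% without bursting cells. After 10 and 30 minutes, take two pictures 30 seconds apart and lay one over the other. Skip any MreB that has clumped or left the membrane. See whether your references match *B. subtilis*, where the two binders freeze it and valinomycin leaves it moving.

Check membrane potential with DiSC3(5) plus tagged MinD, since MinD by itself also reacts to certain non-depolarizing drugs.

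Once the references check out, claim a wall shutdown only if your surfactant freezes MreB too.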